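What could a DNA map share with a mouse's footprints? To locate a protein on DNA, researchers capture it with an antibody and sequence the attached fragments. Some sites supply more DNA even before capture, probably because they break up readily, and so display a peak without holding extra protein.

Footprints are used to grade weakness after spinal cord compression. Yet mice that perform better at swimming and balancing can have shorter, wider steps, probably because they are guarding against pain. In each case, an unmeasured trait may contribute to the number and be mistaken for the property of interest.

**Exercise**

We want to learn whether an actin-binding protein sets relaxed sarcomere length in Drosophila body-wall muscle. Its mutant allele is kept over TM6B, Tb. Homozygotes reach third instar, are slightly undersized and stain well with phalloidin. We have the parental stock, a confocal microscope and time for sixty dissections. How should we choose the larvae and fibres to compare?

**Solution**

The genotypes differ in build as well as in the protein, and build can enter the result as DNA yield may enter a peak or pain a stride. Sarcomeres can lengthen with growth within an instar, so undersized mutants may show a spurious shortening defect. Balancer siblings could instead conceal a real one, because their Tubby marker shortens sarcomeres.

Use the parental stock as the control, and pick larvae of similar size. Image VL3 throughout, pin uniformly, and record each fibre's length between attachments. Since findings vary among laboratories, check the size relationship within each genotype in a pilot.

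Next, fix a window where the groups overlap, such as 400–500 µm. Average eligible fibres per larva, confirm that fibre lengths are balanced, and report exclusions. Before concluding that the protein sets length directly, measure crawling, because reduced contraction can lengthen sarcomeres.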